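Fly larvae crawl toward a dilute pheromone, and silencing the right neurons with a toxin weakens that attraction. But the disabled toxin used as a control can weaken it too, possibly through indirect toxicity. Taking those larvae as normal makes the total deficit look smaller.

Similarly, uncoated rough plastic can strip bacteria from water, probably because they stick. A light-activated coating that removes few in darkness gets too little credit for killing if that loss is subtracted. In each case, the yardstick has an effect resembling the one under test.

**Exercise**

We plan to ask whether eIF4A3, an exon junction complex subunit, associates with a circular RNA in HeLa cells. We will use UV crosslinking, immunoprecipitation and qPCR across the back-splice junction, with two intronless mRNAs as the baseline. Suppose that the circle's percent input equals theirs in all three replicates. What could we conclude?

**Solution**

Matching a comparator means "no effect" only if the comparator has none. The intronless RNAs stand where the disabled toxin and uncoated plastic stood, though the mechanisms differ. If they carry eIF4A3, an equally bound circle would be wrongly declared free of it. We could conclude only that the circle is recovered no better than they are.

Intronless mRNAs are best treated as a weakly bound class, since both eIF4A3 and Casc3 crosslink to them above control levels. Laboratories report mixed results, so these two need testing. Repeat with input, specific pull-down and an equal amount of matched irrelevant antibody. For each of the three amplicons, divide specific percent input by control percent input. Then deplete eIF4A3, confirm the depletion and repeat with fresh inputs. A bound circle should exceed its control and fall on depletion, while a true negative should do neither.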